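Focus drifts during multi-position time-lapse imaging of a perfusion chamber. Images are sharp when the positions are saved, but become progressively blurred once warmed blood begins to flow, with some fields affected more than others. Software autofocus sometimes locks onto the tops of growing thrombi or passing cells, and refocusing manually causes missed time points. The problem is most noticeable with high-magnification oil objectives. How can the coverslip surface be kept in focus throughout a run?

Use hardware autofocus that tracks the coverslip reflection, such as Perfect Focus, Definite Focus or Adaptive Focus Control, with an offset saved for each position. It largely ignores thrombi and passing cells. Also remove the likeliest cause, which is thermal drift as warm blood meets a chamber cooled through the oil by the objective.

Hold the chamber and objective at 37°C for 30 to 60 minutes, using an enclosure or objective heater and oil suited to that temperature. Save positions only while warm buffer is running at the experimental flow rate, then switch to blood without stopping or admitting air.

To separate the causes, image beads stuck to the coverslip. Gradual drift over minutes suggests temperature. A jump when flow starts, worst mid-channel, suggests coverslip flexing, so use well-supported No. 1.5 glass, even clamping and wider outlet tubing. Blur that worsens as thrombi grow can reflect rising pressure. If it follows stage moves, secure the chamber and tubing, slow the stage and check the oil.

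Without hardware autofocus, focus on sparse, immobilised fluorescent beads in a spare channel, limiting the search to a few micrometres. Alternatively, collect five to seven planes about 1 µm apart and select the surface afterwards, using fewer positions to keep your timing. If you only need coverage, a 20× dry objective is far more forgiving.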